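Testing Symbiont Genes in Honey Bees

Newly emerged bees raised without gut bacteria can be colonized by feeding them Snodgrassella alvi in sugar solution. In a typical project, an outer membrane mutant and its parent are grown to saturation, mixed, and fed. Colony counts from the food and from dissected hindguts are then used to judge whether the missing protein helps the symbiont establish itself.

Saturated cultures alone cannot settle this question. Some envelope defects fade in stationary phase, and cells may pass host stresses before growth restores the weakness. Prepare one mixture with both strains stationary and another with both exponential, matching viable doses and handling. For each bee, calculate the competitive index, (mutant/parent recovered) / (mutant/parent fed), and compare log values between mixtures. Report each index with its phase, and infer a minor role only if both are near one. Such masking is sparsely documented, so this comparison also tests whether it occurs in bees.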